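Bait lost from the beads, a protein chemist would suppose, is lost at random, so dividing captured partner by remaining bait should only remove noise. Under stringent washes, though, bait can be retained better when its partner binds. A weak binder lowers both numbers, and part of its defect divides away.

Someone testing reward in mice divides sucrose intake by total drinking, expecting water intake to stay steady. An unaccustomed injection can raise it, probably through stress, so an unchanged appetite looks diminished. In both fields, a supposedly neutral reference responds to the experiment.

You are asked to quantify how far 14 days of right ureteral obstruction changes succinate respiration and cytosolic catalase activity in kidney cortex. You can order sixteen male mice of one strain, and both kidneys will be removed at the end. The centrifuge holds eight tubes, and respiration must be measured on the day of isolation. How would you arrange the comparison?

Measuring change requires something to represent the unchanged state, and the nearest candidate sits inside the treated animal. If it responds, its response contaminates your estimate.

| Part | Pull-down | Preference | Kidney |
|---|---|---|---|
| Wanted | Captured partner | Sucrose intake | Obstructed side |
| Reference | Remaining bait | Total intake | Opposite side |
| Disturbance | Binding | Injection | Possibly workload or circulating signals |

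The directions have to be learned from the kidney itself. The opposite side can lose about half its succinate respiration, hiding damage as the bait does. Its catalase can rise, suggesting a false deficit as the water does.

Matching kidneys may therefore both be impaired, and the true baseline must come from other animals. Randomly assign eight mice to obstruction and eight to sham surgery, staggered so that each is harvested on day 14. Include sham, opposite and obstructed kidneys in every batch, at equal protein. For each endpoint, calculate all three contrasts with confidence intervals, pairing within mice, and quote obstructed against sham as your answer.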